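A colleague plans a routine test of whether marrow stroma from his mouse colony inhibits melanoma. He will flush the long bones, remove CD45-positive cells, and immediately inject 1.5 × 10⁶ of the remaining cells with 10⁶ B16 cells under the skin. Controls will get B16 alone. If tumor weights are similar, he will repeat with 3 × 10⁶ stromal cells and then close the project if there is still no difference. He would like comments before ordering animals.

Both of his doses put more stromal cells than melanoma cells in the syringe. In this system, suppression weakens as stroma increases. Tumors are smaller with one stromal cell for every ten B16 cells, only a little smaller with equal numbers, and much like controls with two for every one. His backup experiment heads further from the dose that works, so he could abandon active cells after two negative rounds.

The isolation needs no change, since CD45-depleted marrow works without further purification or expansion. He should keep 10⁶ melanoma cells and begin with 10⁵ stromal cells. That is a working mixture, though not a known optimum, and he should expect partial suppression.

Because laboratories differ in what they find, his first cohort should verify the pattern. One batch of stroma should supply a 10⁵ group and a 2 × 10⁶ group, with B16-only mice injected alongside. If tumors weighed about two weeks later are smaller at 10⁵ than in either other group, it holds in his colony. I recommend ordering animals for these three groups and dropping the escalation.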